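Can busy cells produce almost no signal? In the chinchilla inner ear they can. When two closely spaced tones are used to single out a patch of sensory cells, the cells' currents flow out of phase and largely cancel at the electrode. A small net reading can conceal large opposing contributions.

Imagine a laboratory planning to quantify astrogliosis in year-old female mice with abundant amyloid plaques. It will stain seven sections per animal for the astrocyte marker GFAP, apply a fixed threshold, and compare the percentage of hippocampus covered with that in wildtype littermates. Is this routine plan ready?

The hippocampal outline, like the electrode, adds up everything within reach. Its competing currents are GFAP-rich clusters at plaques and astrocytes elsewhere, which may fade. The total can end up below wildtype, and pronounced focal astrogliosis would go unreported. Published results are mixed, with increases more usual, so the laboratory should check its own tissue.

That takes one addition and, unlike the ear recording, no new acquisition. Filter the existing mask to retain objects of 1400 µm² or more, treating that as a starting value to settle on pilot images. Divide retained area by region area to obtain clustered coverage. Since this can rise while total coverage falls, report both for the dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, as well as the whole structure.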